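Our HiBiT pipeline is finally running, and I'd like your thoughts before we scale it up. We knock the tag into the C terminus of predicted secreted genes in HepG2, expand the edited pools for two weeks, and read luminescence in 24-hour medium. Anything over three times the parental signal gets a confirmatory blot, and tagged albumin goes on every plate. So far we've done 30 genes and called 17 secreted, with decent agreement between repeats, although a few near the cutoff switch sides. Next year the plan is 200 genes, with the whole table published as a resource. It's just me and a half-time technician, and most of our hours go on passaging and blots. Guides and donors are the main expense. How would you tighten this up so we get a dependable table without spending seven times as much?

The biggest improvement is to read lysate alongside medium and score the fraction secreted. Your current cutoff mixes secretion with expression and editing efficiency, so an abundant protein leaking from dead cells can pass while a poorly edited secreted one fails.

Keep albumin, and add tagged cytosolic and ER-resident controls to define leakage. Subtract parental background, correct for volumes, and run three independent platings. Rerun your existing 30 first to fix the thresholds, then call genes secreted, retained, borderline or undetected, and publish the underlying numbers.

To save labor, edit and maintain pools in 96-well plates, test whether day 5 to 7 readings match your two-week results, and freeze backups instead of passaging. Blot only borderline cases, surprises and a random tenth of clear positives, which also gives you a confirmation rate.

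To save reagents, drop genes that HepG2 barely expresses in public RNA-seq. Order one guide and one short single-stranded donor per gene, in plates at the smallest scale. Check undetected pools by junction PCR, and buy second guides only where editing failed.

Before ordering, flag GPI anchors and C-terminal ER retention signals, because tagging there can create false secretion. Tag those just after the signal peptide instead. For important genes that are silent in HepG2, use transient expression and list them separately.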